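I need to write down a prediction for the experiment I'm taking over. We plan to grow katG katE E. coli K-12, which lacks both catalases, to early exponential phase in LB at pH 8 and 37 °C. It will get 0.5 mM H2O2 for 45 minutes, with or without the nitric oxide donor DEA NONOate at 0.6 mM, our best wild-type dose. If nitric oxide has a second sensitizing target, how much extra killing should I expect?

I'm tempted to take the wild-type effect and subtract catalase's share. But the word "best" belongs to a different genotype. A high dose can be best because its gain at one target outweighs an opposing effect elsewhere. Delete the target and I keep the opposition without the gain.

What remains in this mutant? Respiration stops at roughly 0.03 mM donor, which favours reduced iron and so Fenton damage from peroxide. Twenty times that dose can't stop it any further. Meanwhile, abundant nitric oxide protects against peroxide, possibly by binding free iron. My prediction at 0.6 mM is therefore little or no extra killing, even with a second pathway present. We could easily mistake that for proof that catalase explains everything.

To see the pathway, I need to bring the donor down. I'll put 0.06 mM donor with 0.5 mM H2O2 first, within a grid of 0, 0.06, 0.15 and 0.6 mM donor by 0, 0.25, 0.5 and 0.75 mM H2O2. From the surviving fractions I'll calculate I = log10[S(both) / (S(donor) × S(H2O2))] and plot it against donor dose. At 0.5 mM H2O2, I expect negative values, meaning sensitization, at 0.06 and 0.15 mM, and a return towards zero at 0.6 mM.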